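When two processes can produce the same measurement, one may fail without the measurement changing. Consider bacteria engineered to place phosphoserine at a stop codon. In strains without the termination factor RF1, failed insertion is patched with an ordinary amino acid. Dense, cool cultures then give abundant protein, most of it lacking phosphate.

Consider also fly neurons that have expressed the sodium channel NaChBac for several days. Their spikes nearly disappear, yet calcium responses in their branches can look healthy, probably because slower depolarisations, helped by local compensation, still let calcium in.

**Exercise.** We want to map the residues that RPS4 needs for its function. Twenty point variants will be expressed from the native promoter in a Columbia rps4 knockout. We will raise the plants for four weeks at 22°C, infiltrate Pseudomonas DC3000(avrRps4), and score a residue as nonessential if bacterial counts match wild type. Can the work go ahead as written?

**Solution.** The scoring treats a normal output as proof of a working mechanism, although a stand-in could produce it. An inactive variant is like failed phosphoserine insertion or lost spiking, and low bacterial counts are like the reassuring yield or calcium signal. With other resistance genes filling in, essential residues would be scored as nonessential.

The parallels are solved largely by measuring the process directly. Here we can keep the readout and weaken the stand-in. Columbia's rps4 knockout can resist like wild type at 22°C, partly owing to SNC1, but lose all protection at 24°C.

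This has not held in every laboratory, so first compare wild type and the untransformed knockout at both temperatures, with effector-carrying and empty-vector bacteria. If they separate at 24°C, grow and infect all variants there, including both controls in each batch. Log leaf-height temperature, since wild type itself fails at 28°C.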